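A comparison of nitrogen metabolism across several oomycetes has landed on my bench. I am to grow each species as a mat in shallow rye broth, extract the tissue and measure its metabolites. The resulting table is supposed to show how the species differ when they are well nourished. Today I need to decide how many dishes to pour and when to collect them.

I cannot take growth as evidence of good feeding. Phytophthora infestans, Phytophthora mirabilis and Pythium ultimum keep growing in this broth although roughly half its free amino acids disappear by 20% coverage and almost all by 80%. I could mistake unequal depletion for a species difference.

I'll pilot each strain, schedule harvests near 20% and assay every dish's deproteinized broth against an uninoculated sample. That is practical, though not demonstrably better than timing alone. Taking 40–70% remaining as my provisional window, I'll pour extra dishes and reject cultures that drop below it.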